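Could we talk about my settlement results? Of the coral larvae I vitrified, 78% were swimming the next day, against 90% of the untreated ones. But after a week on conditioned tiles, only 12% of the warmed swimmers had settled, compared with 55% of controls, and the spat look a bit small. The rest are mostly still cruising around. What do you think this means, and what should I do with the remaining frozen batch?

My best bet is sublethal injury that has delayed or reduced their ability to settle, since swimming recovers more readily than metamorphosis. The small spat also make me suspect fragmentation. Vitrified coral larvae may crack into pieces that look and swim like small larvae, which would inflate your 78%. Overall, you got about 9 spat per 100 vitrified larvae, against roughly 50 for controls. Keep the remaining batch frozen for now, as it is stable in liquid nitrogen and still useful.

The swimmers you already have can tell you most. Photograph a random sample and same-age controls with a scale, and estimate volumes from length and width, since modest shortening hides a large loss. If yours are much smaller, report 78% as an upper bound on survival. Then give some fresh tiles with a proven crustose coralline alga, alongside any remaining controls, and score at 48 hours and over another week.

- If they catch up, it was mainly delay, so allow future batches a few days of recovery before offering tiles.
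- If they keep ignoring a good cue, lasting damage is likelier. Warm two or three carriers to compare your current method with faster warming and gentler stepwise dilution, measuring swimmer size at 24 hours too.
- If fresh tiles work immediately, the original cue may have been too weak for stressed larvae, so use the stronger one.

The small spat could also reflect depleted reserves or simply later settlement, and may still grow well. Compare diameters at equal times after settling, provide symbionts if the species needs them, and follow survival for a month.

Next spawning, include a cryoprotectant-only control to separate toxicity and shrinkage from cooling and warming damage. If nothing improves settlement, budget about 11 frozen larvae per settler, plus extra for later losses.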